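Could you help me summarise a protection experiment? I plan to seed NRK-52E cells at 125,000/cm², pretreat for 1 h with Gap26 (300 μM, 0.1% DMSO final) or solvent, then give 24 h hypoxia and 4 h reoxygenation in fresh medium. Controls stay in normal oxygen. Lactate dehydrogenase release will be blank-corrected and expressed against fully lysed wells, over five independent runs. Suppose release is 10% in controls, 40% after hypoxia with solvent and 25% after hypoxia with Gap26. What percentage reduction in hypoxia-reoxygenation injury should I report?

The injury attributable to hypoxia-reoxygenation is the release above the normoxic baseline: 30 percentage points with solvent and 15 with Gap26. If that apparent halving proved wrong despite normal blanks and controls, the likeliest step would be the medium change. Lactate dehydrogenase released during hypoxia leaves with the old medium, so the final sample captures only the four hours of reoxygenation.

For this to create the whole benefit, Gap26 wells would have to lose an extra 15% or more of their total enzyme before the change, leaving less to release afterwards. That would require a connexin blocker to accelerate hypoxic death substantially, which is unlikely. Equal early losses would preserve the protection but alter its cumulative size. For illustration, an unseen 10 points of injury in both groups would make it 15 out of 40. This is a reason to name the sampling window, and to assay the removed medium if a claim covering all 28 hours is wanted.

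Gap26 or its solvent could also affect growth or membranes independently of hypoxia. However, 0.1% DMSO is normally well tolerated and is present in both hypoxic groups, while membrane damage from the peptide would tend to hide protection. Explaining the fall from 40% to 25% through growth alone would require nearly 40% fewer cells, which is implausible for this pretreatment in cultures seeded at or near confluence.

The figure to report is therefore 50%, calculated as (40 − 25)/(40 − 10) × 100. The alternative, 37.5%, is the reduction in total release, including baseline leakage. Suitable wording would be: “Gap26 reduced the hypoxia-reoxygenation-induced increase in lactate dehydrogenase release by 50%, measured over 4 h of reoxygenation (normoxia 10%, solvent 40%, Gap26 25%).”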